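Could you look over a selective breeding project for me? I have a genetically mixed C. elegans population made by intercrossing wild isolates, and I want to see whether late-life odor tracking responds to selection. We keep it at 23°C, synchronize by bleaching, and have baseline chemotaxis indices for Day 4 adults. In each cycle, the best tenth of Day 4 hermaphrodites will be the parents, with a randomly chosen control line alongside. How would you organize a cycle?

Plan around getting enough offspring from those parents, or drift may swamp your selection. They will have nearly exhausted their own sperm. Adding males helps, but you can get more progeny by also giving the hermaphrodites a short, early FUdR exposure, despite its reputation as a sterilizing drug.

Apply 25 µM FUdR 48 hours after preparing eggs. At 72 hours, wash everyone onto seeded plates without drug. Assay at 144 hours, leaving out sodium azide, and mate the chosen hermaphrodites with untreated Day 1 males from their own line. Expand the offspring for the next cycle. Treat the control line identically, since the drug and late breeding may themselves exert selection.

The evidence is limited, and I would not assume that it extends to your wild backgrounds. Confirm that they are late L4 to young adult when treatment starts. Then compare pulsed and unpulsed Day 4 animals, both mated and unmated. Count viable young per mother and the proportion with any, and size your parental group accordingly.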